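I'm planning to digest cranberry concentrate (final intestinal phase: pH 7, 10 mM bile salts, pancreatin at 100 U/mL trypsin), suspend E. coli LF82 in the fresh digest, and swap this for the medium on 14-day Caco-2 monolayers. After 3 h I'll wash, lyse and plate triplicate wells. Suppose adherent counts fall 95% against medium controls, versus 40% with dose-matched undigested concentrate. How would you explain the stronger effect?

Consider what the Caco-2 cells experience when you make the swap. Their medium, along with any serum that would inhibit proteases, is replaced by 10 mM bile salts and active pancreatin. Within minutes, bile salts enter their membranes, with no proper mucus layer to slow them. As membranes and junctions loosen, trypsin and the other proteases reach the proteins anchoring the cells. Fourteen days of differentiation gives some protection, but over three hours in undiluted digest I would expect extensive death and detachment.

LF82, as a bile-tolerant gut organism, should fare much better. However, a bacterium that attaches perfectly well may now be holding a cell that goes down the drain at the first wash. Going from 60% of control counts to 5% takes a further twelvefold loss, which stripping the monolayer could readily produce. Neither your medium control nor your undigested concentrate exposes cells to this. The digest might also slow bacterial growth or alter surface adhesins, but I would expect that to matter less than losing the cells.

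So I would explain the stronger effect mainly as monolayer damage by the digestive fluids, and would not take it as evidence that digestion releases more potent cranberry compounds. A blank digest made with water instead of concentrate will probably give much the same drop. Before the adhesion experiment, stop the proteases with a cell-compatible inhibitor or remove them by ultrafiltration, checking that you retain the polyphenols. Then dilute in medium to lower the bile, starting at roughly tenfold, and confirm viability and cell coverage after the full three hours and washes. Compare cranberry digest with identically treated blank digest, and with undigested concentrate added to that blank at the same final dose, checking bacterial viability in each. Only an advantage that persists on intact monolayers can be credited to digestion.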